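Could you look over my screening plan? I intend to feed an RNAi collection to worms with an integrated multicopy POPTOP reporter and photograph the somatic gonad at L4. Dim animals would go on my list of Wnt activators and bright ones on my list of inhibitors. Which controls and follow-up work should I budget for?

Budget mainly for independent readouts, because your bright list could contain activators. In this tissue, POPTOP can climb two- to threefold in warmed temperature-sensitive mutants of LIT-1, which promotes signaling.

Start by checking the direction under your conditions, as labs have had mixed results. Keep mutant and wild-type reporter worms together at 15°C for 48 hours, move both to 23°C for 24 hours, and image equivalent stages alongside unshifted animals. An increase confined to the mutants tells you that intensity cannot sort your genes.

Next, run the screen, dividing background-subtracted intensities by those of matched controls.

For each hit, image GFP::POP-1 in gonadal nuclei. Then treat mothers and count their offspring's seam cells, normally 16 per side, for indirect evidence about fate. Interpret losses together with POP-1 asymmetry between seam sisters, since either excess or insufficient LIT-1 reduces the count.

Rename your lists "reporter up" and "reporter down," and promote a gene to candidate activator or inhibitor once localization and fate tell the same story.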